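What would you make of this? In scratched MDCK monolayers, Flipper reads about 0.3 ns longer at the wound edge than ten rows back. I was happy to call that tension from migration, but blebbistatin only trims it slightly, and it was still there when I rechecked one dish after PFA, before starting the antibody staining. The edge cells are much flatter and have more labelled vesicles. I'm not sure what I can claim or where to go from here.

You can claim that Flipper's lifetime is about 0.3 ns longer at the wound edge, but not yet that migration tension causes it. My best bet is a difference in lipid packing associated with the spread edge cells, which could reflect composition or trafficking as well as tension.

Neither check settles it. Blebbistatin inhibits myosin II but leaves actin-driven protrusion, a major source of membrane tension, running. Cells stained alive and fixed while stretched can keep their longer lifetime, so a fixed dish isn't a zero-tension control. Persistence in that one dish therefore fits tension at the moment of fixation as well as it fits composition or sampling. Any treatment meant to relax the membrane has to come before the PFA.

First rule out a sampling difference using the images you have. In flat cells, one optical section mixes apical membrane, basal membrane and vesicles, whereas in tall cells you mostly measure lateral junctions. Compare junctions with junctions at similar photon counts, and fit the vesicles separately. Internal membranes often read shorter, so they could even be hiding some of the gap. If the difference vanishes with matched masks, it came from which membranes you measured. Next time, stain just before imaging to limit uptake and take a short z-stack.

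If it survives, follow the same live cells before and during the first few minutes of an Arp2/3 inhibitor such as 100 µM CK-666, alongside a DMSO control. A prompt, edge-selective drop as lamellipodia stall supports protrusion-driven tension. Also compare separate dishes about ten minutes, one hour and four hours after scratching, with equal staining times. A gap that builds slowly and ignores stalled protrusion favours composition. If you repeat the myosin test, use para-aminoblebbistatin, since ordinary blebbistatin is fluorescent, phototoxic and inactivated by blue light.

If tension is central to the paper, compare tether forces at the edge and further back, bearing in mind that these include membrane attachment to the cortex. Otherwise, "wound-edge cells show a longer Flipper lifetime, consistent with altered lipid packing" is defensible once the masks are matched.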